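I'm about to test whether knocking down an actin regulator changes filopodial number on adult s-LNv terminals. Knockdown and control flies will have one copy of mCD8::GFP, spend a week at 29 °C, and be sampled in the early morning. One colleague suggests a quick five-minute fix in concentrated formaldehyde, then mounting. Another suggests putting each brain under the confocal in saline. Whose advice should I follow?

The first proposal assumes that a quicker, stronger treatment will preserve the most delicate thing in the sample. Yet good overall preservation is no evidence for that. Slender membrane structures are probably stabilised less well than the bulk of a cell, and can drop out unnoticed.

In your experiment, any such loss would lower the counts and could flatten the difference between genotypes. You might discard a regulator that matters.

Follow your second colleague. Fixation removes the numerous thin filopodia of s-LNv boutons even when arbor shape survives, and you cannot assume that speed or concentration cures this. Dissect one brain, immobilise it in saline on poly-lysine-coated glass, and collect native GFP stacks at low power within roughly 15 minutes. Alternate genotypes within your morning window. Keep the week at 29 °C and the reporter dose the same for both, as warmth and membrane labels may themselves change the terminals. The quick fix would be usable only after before-and-after images of the same terminals showed good retention in each genotype.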